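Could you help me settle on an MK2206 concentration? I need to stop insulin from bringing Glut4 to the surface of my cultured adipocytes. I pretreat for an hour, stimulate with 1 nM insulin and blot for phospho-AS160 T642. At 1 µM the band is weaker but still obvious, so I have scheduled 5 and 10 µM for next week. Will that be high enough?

Choose the concentration by measuring surface Glut4 before going higher. Translocation can stop completely while plenty of T642 phosphorylation remains, so chasing that band invites overdosing.

Test 0.01 to 10 µM, with and without insulin, staining unpermeabilized HA-Glut4-GFP cells for HA. Take the lowest dose that cuts the insulin-induced rise in HA/GFP to a preset tolerance, say 10% of the vehicle response. Then confirm that MK2206-resistant Akt2-W80A restores translocation at that dose, which ties the block to Akt. Your 1 µM may already suffice, but results differ between laboratories, so check it in your cells.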